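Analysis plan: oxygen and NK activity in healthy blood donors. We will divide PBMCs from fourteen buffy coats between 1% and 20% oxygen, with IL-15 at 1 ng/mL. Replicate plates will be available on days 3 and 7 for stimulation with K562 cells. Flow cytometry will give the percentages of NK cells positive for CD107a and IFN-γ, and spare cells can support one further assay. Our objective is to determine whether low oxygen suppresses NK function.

Each oxygen contrast arises from two cultures that change over time. Normoxic NK cells divide and produce less cytokine, while hypoxic cells barely divide. By day 7, this can plausibly reverse an early IFN-γ deficit. Degranulation also equalizes, for less certain reasons.

Day 3 will therefore be primary for both markers. We will not pool the days, because opposing effects could cancel.

Challenges will last five hours at the assigned oxygen level. For each donor, we will calculate (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%) from the positive percentages. Both arms will be plotted so that a falling control is not mistaken for recovery.

Cells will receive a division-tracking dye before seeding. Wherever hypoxic IFN-γ exceeds the control, we will repeat the comparison within matched generations, taking a narrower gap as support for a proliferation effect.

Spare day 7 cells will be used to measure target death, since normal CD107a can coexist with impaired killing. Evidence for this timing is limited, so a separate pilot in a few donors will check both days in our chambers.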